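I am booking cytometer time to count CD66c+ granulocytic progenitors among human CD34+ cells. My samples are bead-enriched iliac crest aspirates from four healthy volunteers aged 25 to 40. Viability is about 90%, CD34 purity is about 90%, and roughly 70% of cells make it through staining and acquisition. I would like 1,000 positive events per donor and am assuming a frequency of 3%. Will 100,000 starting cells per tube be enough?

A quick division of 1,000 by 0.03 gives about 33,000 cells, which understates your needs because it ignores dead cells, impurities and handling losses. Your proposed input still covers those.

The frequency assumption itself is reasonable. It would be unsafe for second-trimester fetal liver, where CD66c and CD33 extend across much of the CD34+ compartment and cannot be taken as signs of commitment. Your aspirates are adult marrow, where a small CD66c+ granulocytic fraction is the normal expectation, so plan in the ordinary way.

Divide the desired events by the product of frequency, viability, purity and recovery:

1,000 / (0.03 × 0.90 × 0.90 × 0.70) ≈ 59,000 starting cells.

With 100,000, you can expect about 1,700 positive events, and you would still meet your target at a frequency of 2%. Set aside extra cells for controls, block Fc receptors, gate live CD34+ singlets, and draw the CD66c boundary from a fluorescence-minus-one tube. Acquire the whole sample and report each volunteer separately. You can go ahead with the booking.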